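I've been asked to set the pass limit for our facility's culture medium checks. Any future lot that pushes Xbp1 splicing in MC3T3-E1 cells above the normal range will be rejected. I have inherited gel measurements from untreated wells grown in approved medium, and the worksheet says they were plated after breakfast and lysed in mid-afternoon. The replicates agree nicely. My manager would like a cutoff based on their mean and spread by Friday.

I can't treat these as normal values. Mid-afternoon is roughly six hours after plating, when splicing from passage alone peaks in this line. The replicates could agree simply because they all caught that peak, and a cutoff built on them could let bad medium pass. Would lifting with EDTA help? No, the response follows spreading and occurs without trypsin. It does return to baseline by 24 hours, so I'll seed today, wait at least a full day, and derive the limit from rested, subconfluent wells. Future lot tests will need the same wait.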